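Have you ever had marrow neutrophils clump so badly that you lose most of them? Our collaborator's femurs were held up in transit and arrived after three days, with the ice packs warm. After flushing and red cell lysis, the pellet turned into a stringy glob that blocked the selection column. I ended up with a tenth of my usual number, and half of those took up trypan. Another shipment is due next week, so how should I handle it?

That glob was almost certainly DNA from cells that died during three warm days, so the main fix is shipping. Ask for intact bones in RPMI with 10% serum, sent overnight early in the week at 2 to 8°C, never frozen.

Process them on arrival. Flush, spin, and resuspend with DNase I at 100 µg/mL for 15 minutes at room temperature, with calcium and magnesium but no EDTA, which blocks the enzyme. Wash into selection buffer and strain at 40 µm before the column. Skip lysis if your kit allows.

Check viability first. Below about 80%, dead cell removal may protect the column, but I wouldn't trust the survivors in functional assays. If the box arrives late and warm again, request replacements or run the experiment at your collaborator's lab.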